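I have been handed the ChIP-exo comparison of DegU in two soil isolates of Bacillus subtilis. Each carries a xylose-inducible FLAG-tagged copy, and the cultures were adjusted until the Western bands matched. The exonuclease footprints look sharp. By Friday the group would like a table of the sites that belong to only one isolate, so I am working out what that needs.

A quick table could label shared sites as unique. Despite matching bands, the phosphorylated fraction can differ about fivefold, hiding footprints in either isolate. I need both isolates at low and roughly fourfold higher xylose, with Phos-tag measurements of shifted over total DegU. Anything passing identical thresholds in each isolate at either dose is shared. I will read enrichment site by site against phosphorylation, separating promoters from other positions, because peak counts cannot measure activity. Other labs report mixed results, so I will check which footprints change when the more phosphorylated isolate lacks its kinase.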